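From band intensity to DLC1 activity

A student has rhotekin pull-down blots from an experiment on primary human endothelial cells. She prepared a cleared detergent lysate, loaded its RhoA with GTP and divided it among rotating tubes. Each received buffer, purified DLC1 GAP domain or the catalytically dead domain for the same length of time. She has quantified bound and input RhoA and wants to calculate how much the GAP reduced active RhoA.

Begin with what the beads collect. If compartment i holds a share w(i) of the RhoA, and a fraction a(i) of that share carries GTP, the bound signal is B = k × T × Σ w(i)a(i). Here T is the input signal, and k reflects capture and detection.

In intact endothelial cells, DLC1 can suppress the basal membrane's term with no visible change in the sum. That situation calls for imaging the basal pool directly.

Here, however, the GAP was added to a mixed lysate. No basal compartment remains, and the enzyme and beads sample the same solution. The sum therefore reduces to one active fraction, a, giving B/T = k × a. The ordinary pull-down measures exactly what she wants.

For tubes processed together, k cancels, so the fractional reduction is 1 − (B/T with GAP)/(B/T with buffer). The time-matched buffer tube accounts for hydrolysis that would have occurred anyway, and the dead domain checks that the loss requires catalysis. She should use unsaturated bands, repeat with independent lysates, and report the result as GAP activity in solution.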